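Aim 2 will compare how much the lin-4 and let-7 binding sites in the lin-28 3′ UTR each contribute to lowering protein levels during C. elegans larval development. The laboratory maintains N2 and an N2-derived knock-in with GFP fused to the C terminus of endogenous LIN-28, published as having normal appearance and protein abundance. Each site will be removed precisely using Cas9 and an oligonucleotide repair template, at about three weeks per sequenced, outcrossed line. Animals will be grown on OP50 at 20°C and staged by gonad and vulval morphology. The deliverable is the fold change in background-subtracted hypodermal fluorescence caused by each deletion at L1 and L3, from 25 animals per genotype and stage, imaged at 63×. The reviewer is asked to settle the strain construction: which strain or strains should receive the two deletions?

The readout is fluorescence, so each deletion has to lie on the same transcript as GFP. If I edited N2, I couldn't realistically cross the tag in afterward, because it sits too close to the UTR to recombine at a useful rate. That points to editing the knock-in, unless something downstream makes it misleading.

The tagged gene is first transcribed, and its message needs to end in the native UTR. A C-terminal insertion at the endogenous locus normally preserves that, and sequencing the edits will cover the region anyway. The message then becomes a fusion protein, whose tag could alter stability or activity. However, appearance and abundance are reported as normal, and a substantial loss of LIN-28 function should cause visible precocious defects. Each fold change also compares animals carrying the same tag. Untagged deletion lines would help with claims about developmental phenotypes, but here they would double the construction without supplying any fluorescence data.

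Next, the extra protein acts. LIN-28 inhibits let-7 maturation, so removing the lin-4 site could also weaken repression through the other site. That feedback would operate in N2 too, and it belongs to the total effect of the deletion, although the two effects need not add up. A double deletion would address their interaction, which isn't the deliverable.

Persistent LIN-28 could also retard hypodermal and vulval development, creating a risk of mismatched stages at L3. Gonad development is largely independent of this timing pathway, and it is already being scored.

I'm confident that the LIN-28::GFP knock-in alone should receive the edits, as two separate lines, one lacking the lin-4 site and one lacking the let-7 site, each compared with the unedited knock-in. Where vulval and gonadal staging disagree, I'd go by the gonad.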